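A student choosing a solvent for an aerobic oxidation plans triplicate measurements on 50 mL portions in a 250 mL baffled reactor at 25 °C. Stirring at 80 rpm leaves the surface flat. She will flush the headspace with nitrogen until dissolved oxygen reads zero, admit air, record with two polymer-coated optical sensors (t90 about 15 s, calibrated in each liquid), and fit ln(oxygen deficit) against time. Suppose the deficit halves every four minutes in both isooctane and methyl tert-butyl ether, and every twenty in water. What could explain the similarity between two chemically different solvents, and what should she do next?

Let's put the timescales side by side. A four-minute half-life gives a kLa of 0.17 per minute, or a time constant near 350 seconds, against about 1,700 seconds for water. Could the sensors be setting the pace? A t90 of 15 seconds means a time constant of 6.5 seconds. They would need to be tens of times slower to make the solvents look alike, so we can dismiss that.

Does oxygen run out? Our 200 mL of air holds roughly 1.7 mmol, and either solvent takes up roughly 0.1 to 0.15 mmol, so there is plenty. The air does have to replace the nitrogen promptly, though. Passive exchange through a narrow port could take minutes and impose a shared ceiling, whereas a sweep at 1 L per minute has a time constant of about 12 seconds.

Do we need such a ceiling to explain the numbers? With a liquid depth of roughly 1.5 cm, we get transfer coefficients near 0.04 mm/s for the solvents and 0.009 mm/s for water, both reasonable under a gently stirred, flat surface. Transfer there depends on diffusivity and flow, and the area is the same throughout. Isooctane and MTBE have similar viscosities, roughly 0.47 and 0.35 mPa·s against water's 0.89, and oxygen diffuses a few times faster in both. Their surfaces are also less easily immobilised by trace films, which can widen the gap with water.

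So the likeliest explanation is that two thin liquids transport oxygen similarly, whatever their chemistry. She should next raise the stirring speed while keeping the surface flat and exchanging the headspace quickly, which should shorten both half-lives if the liquid side controls. Then she should compare kLa multiplied by oxygen solubility, since equal half-lives need not mean equal supply, and set that against the oxidation's demand. If both suffice, she can choose on reaction performance and safety.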